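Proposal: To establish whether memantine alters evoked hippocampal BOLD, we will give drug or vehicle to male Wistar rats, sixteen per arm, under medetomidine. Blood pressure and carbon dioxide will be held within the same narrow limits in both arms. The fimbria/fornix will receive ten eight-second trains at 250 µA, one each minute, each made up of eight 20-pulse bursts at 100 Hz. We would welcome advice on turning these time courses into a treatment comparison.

Review: Most readers will ask about systemic physiology, but you already control pressure and carbon dioxide. The harder matter is deciding which animals belong in the same average. Where an early event switches only some subjects into a lasting state, all subsequent measurements carry that history, however uniform the procedure.

The early event in your experiment is the first train. About half the rats can be expected to show a long-lasting hippocampal elevation, probably reflecting afterdischarges. Their second and third responses look reduced, and their late ones are enlarged. Whichever arm contains more of them will tend to look more responsive late in the scan, and memantine would get the credit or blame.

Specify that a blinded analyst will first sort sessions into prolonged and brief classes by recovery after train one, with sustained elevations left unfiltered. Calculate responses as 100 × (signal / baseline − 1), taking the preceding 12 seconds as baseline, and average trains five to ten per rat. Fit amplitude against treatment, class and their interaction, expecting about eight rats per cell. Memantine could change the likelihood of afterdischarges, which would be a finding and could also bias within-class contrasts, so include class counts and a comparison of all animals.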